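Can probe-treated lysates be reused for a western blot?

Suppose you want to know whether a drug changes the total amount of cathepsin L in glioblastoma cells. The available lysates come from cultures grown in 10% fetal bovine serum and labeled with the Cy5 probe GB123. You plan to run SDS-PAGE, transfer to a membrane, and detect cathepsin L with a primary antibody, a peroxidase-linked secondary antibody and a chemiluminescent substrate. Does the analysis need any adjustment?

Not all Cy5 on a gel of GB123-labeled cells marks an active enzyme. With glioblastoma cells grown in serum, a fluorescence scan shows a strong band close to 66 kDa that is also produced by GB125, the version of the probe without a reactive warhead. The protein is thought to be serum albumin. Anyone estimating activity from Cy5 has to omit that band and read the cathepsin bands separately.

Your blot is read by chemiluminescence. The light comes from the peroxidase reaction where antibody has bound, and no excitation light is used, so Cy5 is not detected. The fluorescent background cannot add to your cathepsin L signal, and this measurement needs neither a GB125 lane nor a different probe.

Load equal amounts of protein from treated and untreated cultures, then transfer and develop the blot normally. Choose an exposure within the linear range, measure the cathepsin L bands, and normalize to your usual loading control. Report the result as total cathepsin L abundance, with no correction for the probe.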